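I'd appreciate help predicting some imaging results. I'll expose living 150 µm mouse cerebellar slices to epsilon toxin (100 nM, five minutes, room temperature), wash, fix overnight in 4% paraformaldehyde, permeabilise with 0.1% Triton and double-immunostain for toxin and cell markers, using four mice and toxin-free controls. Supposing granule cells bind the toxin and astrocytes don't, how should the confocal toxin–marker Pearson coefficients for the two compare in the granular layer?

Let's start with what the toxin does besides label cells. It forms pores, so could our targets disappear before fixation? To reverse the comparison, most labelled granule cells would have to disintegrate or lose their marker. Five minutes at room temperature and a wash may allow ion leakage and some swelling, but wholesale loss from intact tissue is unlikely.

Next come fixative and detergent. Overnight paraformaldehyde adds autofluorescence, which can correlate across channels, while Triton extracts membrane lipids and might remove some toxin. However, the toxin has already been crosslinked to neighbouring proteins, so 0.1% Triton should leave most of it in place. Background would have to rival the specific staining to erase the contrast, and our toxin-free slices will show whether it does.

Then we consider geometry, because Pearson measures whether intensities vary together across pixels. Granule cells are tightly packed, with a thin rim of cytoplasm, and astrocyte processes run between them closer than a confocal can resolve. That can give an astrocyte marker some overlap without any binding. With GFAP, which marks relatively sparse processes, it should be small. Marker location matters more on the granule cell side: a membrane or somatodendritic marker will follow the toxin outlines, whereas a mainly nuclear one such as NeuN sits inside them and can score poorly even when every cell binds toxin.

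We should therefore expect a clearly higher, positive coefficient for granule cells, using a marker such as the GABA-A receptor α6 subunit or MAP2, and a low or near-zero one for GFAP. The granule cell value will fall short of 1 because the distributions differ and myelinated fibres can also bind toxin. We should calculate both in single optical sections at matched depths within the granular layer.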